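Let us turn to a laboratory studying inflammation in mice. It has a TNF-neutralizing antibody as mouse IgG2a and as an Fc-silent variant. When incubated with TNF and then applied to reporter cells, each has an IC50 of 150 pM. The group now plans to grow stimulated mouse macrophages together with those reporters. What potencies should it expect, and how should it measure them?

Many of you will remember that mouse IgG2a binds CD64, and conclude that it will beat 150 pM while the silent variant stays put. But consider what both have lost: their head start. TNF now emerges for hours, right beside its receptors. Capture on the macrophage surface may simply recover the ground lost to that harder task. Your working forecast is thus 150 pM for IgG2a and around 1.5 nM for the silent variant.

That forecast is borrowed from limited evidence on human IL-23, with an inferred mechanism, so here is how you test it.

Begin by premixing each antibody with macrophage-conditioned medium to establish its baseline. Allow five to twenty times that for the silent variant, here 0.75-3 nM. Go a hundredfold above the upper figure, to 300 nM, and make twelve threefold dilution points.

Next, adapt the human THP-1 recipe. Prime overnight with 10 ng/mL IFNγ, using the mouse protein, and verify CD64. Try 250,000 producers and 20,000 reporters per well in 96-well plates, reducing the macrophages if crowded. Add antibody at the same moment as 8 µg/mL R848. Read at the peak of a time course without antibody. For IL-23 that is around 16 hours, but TNF appears earlier, so sample early too.

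Fit four-parameter curves, insist on two plateaus, and average your repeats on the log scale. Report how far each antibody moved from its own baseline, as well as their ratio.

Finally, challenge the explanation. Exchange Fc regions in both directions where possible: potency should track the Fc in co-culture and ignore it in conditioned medium. Measure TNF transcripts in case production changed. Block CD64 and see whether IgG2a weakens toward its silent partner. Remember that producers without Fc receptors offer no anchor, competing IgG may occupy it, and none of this establishes benefit in an animal.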